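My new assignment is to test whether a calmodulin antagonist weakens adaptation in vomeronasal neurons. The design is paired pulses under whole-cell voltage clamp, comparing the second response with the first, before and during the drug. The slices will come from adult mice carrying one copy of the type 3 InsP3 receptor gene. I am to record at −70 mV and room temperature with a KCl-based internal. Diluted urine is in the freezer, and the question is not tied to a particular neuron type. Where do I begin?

In these mice, 1:100 urine evokes around 3 pA, while 10 nM estradiol disulfate (E1050) evokes hundreds of picoamperes in the apical neurons that respond to it. That matters doubly for me, because an adapted response is smaller than the first, and I would be dividing one barely visible peak by another.

So I will order E1050. Before any pairs, I will give apical cells vehicle and about five single 5 s pulses, starting at 4 min spacing, and note how many cells respond and how well their peaks hold.

If responders turn up often and stay large, I will move on to pairs, confirm that the second response adapts, and compare I(second)/I(first) before and during the antagonist in the same cell. Raw amplitudes differ too much between cells to pool.

If the single responses shrink, I will try longer rests. If they still fade, or I can rarely find one, I will attempt averaged urine pairs at −100 mV, where urine currents are about fivefold larger. The antagonist waits until I have a steady control.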